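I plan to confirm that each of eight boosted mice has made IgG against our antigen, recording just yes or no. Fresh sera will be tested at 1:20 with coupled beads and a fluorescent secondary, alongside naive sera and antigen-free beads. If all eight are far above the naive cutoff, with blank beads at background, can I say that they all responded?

Concentrated, untreated samples do invite caution, because their other contents can weaken detection. Undiluted DNA from sheep swabs can inhibit PCR enough to hide infected animals. In fresh serum, complement can likewise reduce bead signals two- to tenfold and conceal weak responses. That varies among labs, so anyone interpreting negatives or signal sizes should check sera heated at 56°C for 30 minutes against heated controls.

To mislead you, however, it would have to turn a yes into a no, and your supposed result contains no negatives. Complement may well lower your readings, but suppression cannot explain a specific signal far above the cutoff. Run the fresh sera as planned and, given that result, report that all eight responded.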